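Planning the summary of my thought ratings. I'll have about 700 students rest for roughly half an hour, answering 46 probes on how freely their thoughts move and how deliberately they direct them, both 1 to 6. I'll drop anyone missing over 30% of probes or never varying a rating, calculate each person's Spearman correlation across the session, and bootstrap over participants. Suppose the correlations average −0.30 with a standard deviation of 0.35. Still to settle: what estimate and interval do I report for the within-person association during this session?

Let's follow a thought to the final number. It becomes two ratings, those become ranks within one person, and the ranks become one correlation. Ranking leaves behind each person's overall level, as we want. Ties and rating noise blur some detail, so our result describes the reported ratings.

Along the way, boredom or fatigue could shift both scales. A uniform offset leaves ranks untouched, but opposing trends over time would add negative correlation. To generate −0.30 alone, time would need to correlate at roughly 0.55 with each rating, in opposite directions, which is a lot for fluctuating thoughts over half an hour. Milder drift is plausible, but it is part of how the ratings covary during this session, which is what we are estimating.

Next, exclusions leave some people behind. Someone who never varies a rating has no defined correlation, and frequent missers may be unusual. Even if we lost 5% whose true correlation was zero, including them would only move the mean to about −0.285.

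Finally, we resample whole people, preserving any dependence between successive probes. The standard deviation of 0.35 already includes each person's estimation noise, so with about 700 retained, our standard error is 0.35 divided by √700, or 0.013.

We therefore report a mean within-person Spearman correlation of −0.30, with a 95% bootstrap interval of about −0.33 to −0.27, alongside the standard deviation and retained sample size. On average, students reported less freely moving thought when directing it more deliberately, though individuals varied considerably.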